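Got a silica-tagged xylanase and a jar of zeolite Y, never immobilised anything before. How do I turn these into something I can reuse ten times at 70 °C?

Mix them, since the tag should bind zeolite Y without any chemistry.

1. Wash 100 mg of zeolite in 25 mM Tris, pH 8, until the pH holds, discarding any fines that won't pellet.
2. Add 1 to 2 mg of enzyme in 2 mL of that buffer and rotate for an hour at room temperature.
3. Spin and wash three times, assaying the supernatants and solid to confirm binding.
4. Run ten-minute cycles with 1% soluble xylan at 70 °C and your enzyme's preferred pH. Measure sugars with DNS, and spin and rinse between rounds.

Heat some free enzyme at 70 °C first, because binding rarely rescues one that dies in minutes. If yours does, run cooler or use a thermostable xylanase.

If activity leaches off, wash out the Tris and crosslink with 10% glutaraldehyde in 50 mM phosphate, pH 6, for 1.5 hours at 4 °C, then wash three times. Zeolite has no amines, so the proteins must link to each other, and weaker mixes can leave them removable. Try a portion first, as xylan activity may suffer, and check that 1 M betaine, which releases the tag, elutes no activity.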